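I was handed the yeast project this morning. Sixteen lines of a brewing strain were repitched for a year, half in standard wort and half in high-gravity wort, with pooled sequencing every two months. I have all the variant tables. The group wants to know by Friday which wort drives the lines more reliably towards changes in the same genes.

I could pool all dates and score Jaccard overlap, shared genes over total distinct genes. But one-off detections private to a line would pad my denominator, so the wort with more would seem less reliable. Raising the frequency cutoff would still admit brief surges, and subtracting chance overlap would barely register.

So I'll count dates per mutation per line before assigning genes, then compare worts with and without the single-date mutations. I'll show both, judging lasting change from the filtered version. If the gap closes and the lower-scoring wort had more one-off genes, they probably explain it.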